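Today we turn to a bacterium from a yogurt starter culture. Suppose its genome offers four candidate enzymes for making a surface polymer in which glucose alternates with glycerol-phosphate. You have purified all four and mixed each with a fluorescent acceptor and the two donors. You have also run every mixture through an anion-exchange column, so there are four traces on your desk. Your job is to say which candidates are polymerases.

You will be tempted to pick whichever ones give later peaks. But think about the related polymers made with galactose. There, the neutral sugar moves a short chain earlier, the glycerol-phosphate moves it later, and the two can almost balance. You can add five whole repeats, with five extra charges, and see practically the same peak. A real polymerase that works slowly would be crossed off your list.

Does glucose do the same? We can't assume so, because the evidence comes from one polymer family on one type of column. You have to check, and meanwhile you should judge short products on a dense polyacrylamide gel.

Start by obtaining chains of known length. If you have a characterized enzyme for this repeat, alternate two mutants, each with just one working transferase domain, and filter away the protein between additions. Put those chains on your column to see which ones it misses, and on your gel to make sure they separate from the acceptor.

Next, set up 25 to 50 nanomolar enzyme, 50 to 250 micromolar acceptor and 5 millimolar of each donor. Tune the timing with a known active enzyme if you have one, and keep it as your positive control. Resist adding more protein, since such enzymes can begin chains on their own. Also leave out the enzyme, the acceptor and each donor in turn.

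Now quench, add a matching volume of 2 molar sucrose, and load a 25 percent gel with plain acceptor alongside. Capture the fluorescence, then stain with Alcian blue and silver. You want a ladder or smear that needs acceptor and looks different from the acceptor and one-donor lanes.

If you are still unsure, return to the column. Supply only the next donor to test a single transfer, or run overnight with a hundredfold excess of both to look for long, late-eluting chains.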